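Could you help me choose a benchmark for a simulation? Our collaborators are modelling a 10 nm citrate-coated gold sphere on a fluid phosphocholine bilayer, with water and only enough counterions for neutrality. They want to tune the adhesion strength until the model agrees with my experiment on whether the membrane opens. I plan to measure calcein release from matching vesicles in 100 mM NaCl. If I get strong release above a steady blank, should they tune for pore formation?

No, that would fit a model without added salt to an effect that needs it. Such gold and NaCl jointly cause fast leakage from these bilayers, but each separately causes next to none. Your steady blank would conceal that dependence, and your collaborators would build it into their adhesion parameter.

Produce a benchmark for each medium instead. Encapsulate 50 mM calcein in 3 mM citrate at pH 6.5, then exchange the outside solution by gel filtration for 500 mM sucrose plus 3 mM citrate. Test this one stock in sucrose and in saline, with triplicate gold and gold-free wells for each. Bring both media to the measured internal osmolarity so that osmotic stress stays out of the comparison. Correct each curve with its own gold-free wells and express it relative to the reading taken 30 minutes after adding 10% (v/v) Triton X-100.

Expect very little release in sucrose. That does not imply zero adhesion, because small gold particles still bind in low salt.

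Send the sucrose result as the target for the present model, and reserve the saline result for a simulation that includes NaCl.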